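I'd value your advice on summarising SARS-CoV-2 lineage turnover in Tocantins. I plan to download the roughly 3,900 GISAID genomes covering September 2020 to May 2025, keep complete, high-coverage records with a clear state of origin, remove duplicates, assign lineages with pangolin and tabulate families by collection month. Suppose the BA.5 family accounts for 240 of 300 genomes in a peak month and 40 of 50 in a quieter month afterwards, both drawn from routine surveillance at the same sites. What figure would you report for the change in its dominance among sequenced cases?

Dominance among sequenced cases is a share, so I need each month's own denominator. The BA.5 count falls from 240 to 40, which looks dramatic, and I should ask whether the change in sequencing volume is creating an apparent decline. The total also falls sixfold, from 300 to 50. That gives 240/300 = 80% in the peak month and 40/50 = 80% afterwards. A plot of raw counts would suggest a retreat, but using monthly proportions removes that effect.

Could the smaller month represent a different kind of sample? A switch to targeted outbreak sequencing or to different towns could distort its share. Here, though, both months come from routine surveillance at the same sites and pass through the same quality filters. To hide a change of ten percentage points, selection would have to shift about five of the later 50 genomes between BA.5 and other families, and nothing described suggests such a bias. The claim is also limited to sequenced cases, which is what these records measure.

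What the lower volume does cost is precision, if I treat the genomes as samples of the cases at those sites. The standard error is about 2.3 percentage points for the first month and 5.7 for the second, giving about 6.1 for the difference. A modest underlying shift could therefore go undetected, although the estimate itself is unaffected.

I'd report a change of 0 percentage points: the BA.5 family remained dominant at 80% of sequenced genomes in both months (240/300 and 40/50), with a rough 95% confidence interval for the difference of −12 to +12 points. I'd show the monthly totals beside the proportions so that readers can see the fall in sequencing volume.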